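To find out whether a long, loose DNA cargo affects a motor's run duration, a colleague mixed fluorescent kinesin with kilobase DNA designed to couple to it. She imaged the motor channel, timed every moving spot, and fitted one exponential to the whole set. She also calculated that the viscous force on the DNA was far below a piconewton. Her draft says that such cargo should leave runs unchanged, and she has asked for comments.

Each duration records the time from a motor's landing to its eventual escape, including any rebinding too quick for the camera. Kilobase DNA can slow diffusion about tenfold, giving a detached motor longer to catch the microtubule again. Her drag calculation misses this route to longer runs. For kinesin-1 with about 3 kb, an increase approaching a half is plausible, though support for that size is limited and rebinding remains an inference.

Her main practical problem is pooling, since most spots may carry no DNA. She should repeat the imaging with DNA in a second color, allowing for doubled durations, and separate colocalized runs from the rest. She should then fit both groups with an identical minimum duration and bootstrap their ratio.

If gaps are brief and intrinsic detachment is unchanged, that ratio equals 1/(1 − p), where p is the chance that cargo converts an escape into hidden rebinding. An exponential shape cannot rule this out. She should check velocity and DNA-only sticking, then see whether added salt lowers the ratio.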